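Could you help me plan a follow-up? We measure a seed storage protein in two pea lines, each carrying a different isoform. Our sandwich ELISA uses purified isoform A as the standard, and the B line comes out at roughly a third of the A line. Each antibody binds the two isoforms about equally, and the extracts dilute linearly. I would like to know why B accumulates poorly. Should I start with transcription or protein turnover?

Start with calibration. Your binding tests never asked whether the detector recognizes B once it is captured. Capture may alter a distant epitope, and even a fourfold error can leave dilutions perfectly linear.

Purify both isoforms from seed and determine their concentrations by A280. Dilute them in matching extract matrix on one plate. Divide B's apparent concentration on the A curve by its known concentration. A ratio near one third would account for your whole gap. Then measure each line against its own isoform, and pursue transcription or turnover only if a difference remains.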